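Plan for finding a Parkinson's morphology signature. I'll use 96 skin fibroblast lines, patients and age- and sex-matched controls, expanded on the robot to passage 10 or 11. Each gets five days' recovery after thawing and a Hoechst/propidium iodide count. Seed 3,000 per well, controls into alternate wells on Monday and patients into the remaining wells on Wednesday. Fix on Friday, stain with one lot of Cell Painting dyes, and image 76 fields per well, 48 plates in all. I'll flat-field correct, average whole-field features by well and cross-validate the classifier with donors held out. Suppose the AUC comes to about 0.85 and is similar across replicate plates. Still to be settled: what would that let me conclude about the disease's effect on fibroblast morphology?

I'll follow the calendar first. Controls are seeded on Monday and fixed on Friday, so they spend four days in the well. Patients are seeded on Wednesday and get two. Diagnosis and time since plating are therefore perfectly confounded.

How much could two days matter? With a rough doubling time of one to two days, controls could be two to four times as numerous, unless confluence slows them first. Crowded fibroblasts spread less, align with their neighbours and change their cell-cycle distribution, which affects nuclei, nucleoli, actin and mitochondria. Whole-field features also respond directly to how much of the image is occupied. Counting out 3,000 cells equalises only the starting point. This difference is probably larger than any Parkinson's effect in skin cells and could easily produce an AUC of 0.85 alone.

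Could I adjust for cell count? That would leave a second problem, because even at equal density the controls have had longer to recover from detachment, lay down matrix and condition their medium. No patient shares a culture duration with any control, so I cannot estimate those effects separately. Alternating wells, one dye lot and flat-field correction don't touch them. Held-out donors follow the same schedule, as do all 48 plates, so the artefact would cross-validate and replicate very well.

I could therefore conclude nothing specific about the disease's effect on morphology. The likeliest reading is that the classifier distinguishes two-day from four-day cultures, with any real disease signal unresolved. I should seed patients and controls together, interspersed, with identical intervals from thawing to seeding and seeding to fixation. If two seeding days are necessary, I'll split matched pairs between days, keeping each pair together on plates fixed after the same interval. Plating a few control lines for both two and four days would measure the artefact, and I would still check cell counts in the corrected experiment.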